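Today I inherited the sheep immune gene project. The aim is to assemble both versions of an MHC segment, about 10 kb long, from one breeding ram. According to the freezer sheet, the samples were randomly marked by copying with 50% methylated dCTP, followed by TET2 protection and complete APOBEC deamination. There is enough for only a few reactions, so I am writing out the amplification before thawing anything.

I could waste these samples by reaching for standard dNTPs alone, because converted molecules this long may barely amplify with them. The methylated nucleotide belongs in my PCR as well. My mix will contain 5-methyl-dCTP and dCTP at 100 µM apiece, with the remaining nucleotides at 200 µM apiece. Base pairing stays the same, so the marks will carry through. My long-range enzyme must handle both template uracil and methylated dCTP. Since the benefit is unproven for sheep DNA, one reaction goes to an ordinary-dNTP control, and I will judge by full-length yield.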